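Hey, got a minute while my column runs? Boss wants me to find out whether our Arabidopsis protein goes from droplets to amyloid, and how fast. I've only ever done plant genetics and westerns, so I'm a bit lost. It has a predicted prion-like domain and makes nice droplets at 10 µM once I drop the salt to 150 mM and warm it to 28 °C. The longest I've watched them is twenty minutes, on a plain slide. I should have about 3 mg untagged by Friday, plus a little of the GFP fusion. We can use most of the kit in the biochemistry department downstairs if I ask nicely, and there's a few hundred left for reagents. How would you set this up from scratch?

I'd age droplets in a plate reader with thioflavin T (ThT), a cheap amyloid dye, and check for fibrils by electron microscopy (EM). Back that up by measuring how much protein stops redissolving, which is mostly running gels, so you already have the skills.

1. Spin your untagged stock hard to remove aggregates. Set up 50 µL reactions at 10 µM, 150 mM salt and 28 °C, unshaken.

2. Put three in a sealed black 384-well plate with 20 µM ThT. Read every 15 minutes from mixing (440 nm excitation, 485 nm emission) against buffer with dye, for three days or until the rise levels off. The time to get halfway from the starting signal to the plateau tells you how fast. Repeat with a second prep.

3. Age the others without dye in low-binding tubes. A PCR machine with a heated lid limits evaporation. Take whole tubes at 0, 1, 3, 8, 24, 48 and 72 hours and one week, in triplicate, saving a little for EM. With the plate, that uses about 0.7 mg for a 50 kDa protein.

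4. Dilute each tube fourfold into conditions that dissolve fresh droplets (try cold buffer at 500 mM salt, and confirm under the microscope beforehand). Wait ten minutes, spin cold for 30 minutes, ideally at 100,000 g, and run supernatant and pellet on a Coomassie gel. Plot the fraction pelleted against time. This catches fibrils that stain poorly, though fragile ones may redissolve.

5. Ask downstairs for negative-stain EM on fresh and aged samples. New unbranched fibrils plus rising dye signal make a good case for amyloid, while a pellet alone could be a gel or ordinary aggregate.

Use the GFP fusion at about 2% of total protein to watch ageing in a sealed, PEG-coated or BSA-blocked chamber, since plain slides dry out. Bleaching a spot and timing its recovery (FRAP) shows whether droplets are stiffening. Don't time conversion by how they look, though. Even fresh droplets can glow with ThT, and they may stay round and equally bright while fibrils form.

Spend the money on dye, plates, chambers and EM grids. If nothing changes in a week, try higher concentration or shaking to see whether it can form fibrils at all. Plenty of prion-like proteins simply stay liquid, and that's a real answer too.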